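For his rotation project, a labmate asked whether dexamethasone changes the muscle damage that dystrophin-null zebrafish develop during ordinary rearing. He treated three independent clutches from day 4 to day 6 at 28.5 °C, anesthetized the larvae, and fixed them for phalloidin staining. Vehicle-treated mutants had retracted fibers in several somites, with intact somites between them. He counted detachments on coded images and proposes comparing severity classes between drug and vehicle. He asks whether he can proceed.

Yes, he can proceed with the samples he has. Direct fixation misleads when fibers are weakened but remain attached, as can happen in otherwise healthy larvae given dexamethasone. Those animals probably swim too little to tear their fibers, so all groups score near zero. An hour awake at 39 °C before fixation is then useful for revealing differences.

Here, fibers already detach in the vehicle group under normal rearing, and the remaining intact somites leave room for the score to rise as well as fall. His question also concerns spontaneous damage. Heating would add injury of a different origin, so fixing directly was correct.

He should assign larvae to severity classes chosen before unblinding and compare drug with vehicle by chi-square test, using an exact test if expected counts are small. He should show each clutch separately to check that the direction agrees, and report any deaths, since losing the worst affected larvae could make a group look healthier. He can then read the comparison as the drug's effect on spontaneous detachment in this mutant.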